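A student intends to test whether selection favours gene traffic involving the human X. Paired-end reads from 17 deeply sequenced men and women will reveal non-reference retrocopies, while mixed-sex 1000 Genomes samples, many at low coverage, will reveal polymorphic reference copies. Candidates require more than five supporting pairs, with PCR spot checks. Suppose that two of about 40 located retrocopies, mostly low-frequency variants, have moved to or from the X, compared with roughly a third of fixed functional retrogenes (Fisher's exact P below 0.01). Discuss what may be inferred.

Follow a retrocopy from its parent transcript to your table. It must insert, survive in the population, produce enough read pairs and be assigned a location. The obvious place to lose X events is the read threshold, since a male X has half the autosomal depth. However, a rare autosomal insertion is usually heterozygous, so it also sits on one chromosome and yields about as many supporting pairs as a hemizygous insertion. Copies moving out of the X land on autosomes and suffer no such penalty. Mixed-sex samples contain about three quarters as many X chromosomes, which modestly reduces discovery, while low coverage loses rare variants everywhere.

How much loss would you need? At one third, the 38 autosomal events would be accompanied by about 19 involving the X. Seeing two requires missing roughly 90% of them relative to autosomal events, far beyond that sampling effect. Indeed, with the X holding roughly 4–5% of genes and sequence, random movement predicts about three or four of 40, close to your result.

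The other filter acts on the comparison set. Fixed functional retrogenes have both spread and remained useful, whereas many of your polymorphisms will be dead on arrival. That limits which stage of selection you can identify.

You can reasonably infer that the X excess among functional retrogenes arises after insertion, supporting selection over a mutational bias. The comparison does not separate preferential fixation from preferential retention of function, or identify a cause such as escape from meiotic X silencing. With only two events, the size of the enrichment remains imprecise.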